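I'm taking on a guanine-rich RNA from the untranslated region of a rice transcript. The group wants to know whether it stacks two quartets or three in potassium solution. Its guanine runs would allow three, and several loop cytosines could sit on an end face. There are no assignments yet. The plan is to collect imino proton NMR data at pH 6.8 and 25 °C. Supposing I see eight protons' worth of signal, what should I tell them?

Ordinarily I'd divide eight by four and answer two, but that assumes every quartet shows up. In one bromoguanine-substituted DNA, the quartet beneath a cytosine cap loses its imino signal around neutral pH. That isn't established for RNA, but I have a possible cap and spare guanines, so this sample needs a pH series.

I'll fold it once, aiming for one dominant conformer, and take the pH 6.8 spectrum. Then I'll work the same tube down to pH 4 in small steps, staying at 25 °C. Another anneal could change the mixture and spoil the comparison. At each step I'll calculate quartets as the conformer's total Hoogsteen imino integral over four times its one-proton integral.

If a fresh family of aromatic peaks appears, I'll suspect that acid has refolded the RNA and won't transfer that count to the neutral form. If imino area rises with the same fold at the same abundance, I'll use labeled samples and H1–H8 NOEs to distinguish quartet protons from loop or tail ones. Four more quartet protons will mean telling the group three. If the series stays unchanged, I'll tell them two.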